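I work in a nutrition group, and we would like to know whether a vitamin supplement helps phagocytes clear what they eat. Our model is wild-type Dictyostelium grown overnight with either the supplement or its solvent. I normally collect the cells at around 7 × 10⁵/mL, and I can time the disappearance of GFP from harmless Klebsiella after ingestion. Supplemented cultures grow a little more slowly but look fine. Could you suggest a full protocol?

The biggest change I would make is to harvest later. At your present density, untreated amoebae generally need just 3–5 minutes per bacterium, so a useful supplement could appear to do nothing. Denser cultures can take around a quarter of an hour or more, which leaves a delay for it to shorten.

Begin with solvent-only cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. Select the least crowded condition in which half the ingested bacteria go dark by 15–20 minutes and the amoebae still travel and eat normally. Settle this before testing the vitamin. Support for the density effect is narrow and its cause is unknown, so this pilot tells you whether it works in your medium and vessels.

Your growth difference now matters. With equal seeding, the solvent flask would end up denser and probably slower at destruction, making the vitamin look beneficial. Measure the doubling time d under each treatment, and start each flask at the desired final density divided by 2^(t/d), where t is the incubation time. Confirm the match by counting.

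On imaging days, rinse amoebae and bacteria in phosphate buffer at pH 6 with 100 mM sorbitol. Add amoebae to settled bacteria at about 1:3. Acquire two hours of stacks at 30-second intervals, using five slices 3 µm apart to catch bacteria drifting out of focus. Follow roughly 30 bacteria per treatment, and plan on eight independent runs, each with a solvent control.

Make Kaplan–Meier curves with engulfment as time zero, treating tracks that end bright as censored. Compute 100 × solvent area / supplement area over 0–75 minutes, and do your statistics on one value per run. Values above 100 favour the supplement.

Lastly, make sure the solvent cultures remained slow, the benefit does not follow density mismatches, and the vitamin leaves phagocytosis and macropinocytosis about the same. You could then claim faster destruction in densely grown amoebae, while sparse cultures remain an open question.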